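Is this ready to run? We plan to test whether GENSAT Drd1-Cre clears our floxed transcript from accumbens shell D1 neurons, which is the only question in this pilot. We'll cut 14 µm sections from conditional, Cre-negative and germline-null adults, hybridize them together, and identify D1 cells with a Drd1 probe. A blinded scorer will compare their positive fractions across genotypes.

Whenever one marker selects a population, I ask what else it catches, because the extras get counted as the intended cells. In mouse colon, the standard marker rule for dendritic cells also admits some macrophages, which distort the functions attributed to them. Your driver can similarly remove a floxed gene's mRNA from most shell D2 neurons.

That would mislead you if D2 cells were your normal reference, or if you were claiming that only D1 cells are affected. But you are asking only whether identified D1 cells lose the transcript, and their references are D1 cells in other animals. Whatever happens in D2 cells, that answer stands. Your null already accounts for probe background, which can reach about a fifth of cells. Run it as written, and read a fall to the null level as clearance from D1 neurons.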